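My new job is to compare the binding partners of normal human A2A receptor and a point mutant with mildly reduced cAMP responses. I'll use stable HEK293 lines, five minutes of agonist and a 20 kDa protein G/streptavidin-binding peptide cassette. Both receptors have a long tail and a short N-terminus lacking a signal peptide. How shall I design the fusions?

I'd be adding bulk to a protein that is already impaired. Attachments can get in the way of normal contacts, and two handicaps together may exaggerate or hide a difference. One weakened yeast kinase stops supporting life when given a degradation tag, even uninduced, probably because too little activity remains.

My mutant is the weakened protein, and a cassette on its cytoplasmic side would be the second burden. I might blame the mutation for partners lost through the combination.

So the inviting tail is out. On normal A2A, this cassette at the C-terminus leaves antagonist affinity alone but cuts agonist potency about 20-fold, probably by hampering Gs. At the N-terminus it preserves signalling, with no signal peptide required. I'll tag both receptors there. That tolerance isn't established for my mutant, so I'll compare each fusion with its own untagged version at similar expression, using full cAMP curves in about three clones. Each pair should agree in EC50 and maximum before I purify anything.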